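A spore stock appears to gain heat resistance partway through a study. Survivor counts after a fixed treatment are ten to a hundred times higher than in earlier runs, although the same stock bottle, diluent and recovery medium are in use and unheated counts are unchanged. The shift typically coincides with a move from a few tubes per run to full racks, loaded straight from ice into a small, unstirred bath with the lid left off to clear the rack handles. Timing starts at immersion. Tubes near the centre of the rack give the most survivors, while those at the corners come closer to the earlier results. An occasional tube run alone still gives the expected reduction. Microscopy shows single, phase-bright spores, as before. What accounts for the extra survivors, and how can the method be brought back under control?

The spores are almost certainly receiving less heat. A full rack of ice-cold tubes cools a small bath, the open top slows its recovery, and without stirring a cold pocket persists in the middle. Timing from immersion counts all that warm-up as treatment. The position effect and the normal result from lone tubes show that the stock has not changed.

To confirm it, put fine thermocouples in dummy tubes at the centre and a corner of a full rack, and compare their traces with a lone tube. With a typical z-value near 10 °C, running just 3 °C low halves the killing rate, turning a four-log reduction into two.

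Use a larger, circulating bath, leave gaps between tubes, and keep the water above the sample level. Cover it, using a lower rack or floating balls, and bring tubes to room temperature just before loading. Start timing when the centre dummy is within 0.5 °C of target, and finish in iced water. If warm-up remains slow, add a small volume of spores to preheated diluent, or return to a few tubes per run.

Control is restored when centre, corner and lone tubes agree within normal counting variation. Repeat the affected runs, since their uneven exposure cannot reliably be corrected afterwards.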